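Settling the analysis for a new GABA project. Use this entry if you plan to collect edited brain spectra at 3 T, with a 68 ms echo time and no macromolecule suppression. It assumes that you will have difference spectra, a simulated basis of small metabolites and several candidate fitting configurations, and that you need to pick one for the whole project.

1. Add a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, to represent co-edited macromolecules. Report it summed with GABA, since both make up GABA+.
2. Never rank configurations by residual alone. Without that component, freely broadening GABA can swallow the 3.2 ppm feature, looking cleaner yet tracking grey matter fraction, our accuracy proxy, worse.
3. Overlay components, baseline and residual on each scanner's mean spectrum from 2.8 to 3.4 ppm, because broadening can survive the addition.
4. Adopt a configuration whose peak avoids 3.2 ppm and whose baseline stays out of the peak.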